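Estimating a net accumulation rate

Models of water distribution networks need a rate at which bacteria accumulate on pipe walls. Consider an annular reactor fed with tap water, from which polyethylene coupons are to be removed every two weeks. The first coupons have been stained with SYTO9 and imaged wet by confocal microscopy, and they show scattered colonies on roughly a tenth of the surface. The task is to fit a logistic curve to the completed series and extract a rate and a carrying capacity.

Both parameters depend on whether fluorescence keeps pace with biomass. Even in sparse, thin films, large colonies may stain only at their edges. Biovolume can then level off while cells multiply severalfold, giving a false carrying capacity.

Before fitting, examine XZ and YZ sections through the largest colonies from each date, since projections conceal dark interiors. Also reserve half of every coupon. Sonicate it for about three minutes in filtered, dechlorinated water, scrape, rinse, and pool. Measure cells by flow cytometry and intracellular ATP as total ATP minus that in a 0.1 µm filtrate. For each measurement:

Amount per area = concentration × pooled volume ÷ sampled area.

If colonies look hollow and these quantities rise while biovolume stalls, fit the curve to the counts, with ATP as corroboration. Estimate a carrying capacity only if the counts themselves level off. If colonies stain throughout, biovolume remains usable.

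Poor dye penetration is the probable cause of dark interiors, although light attenuation and real cavities are also possible. No fixed multiplier repairs the curve, because cells and matrix can change independently.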